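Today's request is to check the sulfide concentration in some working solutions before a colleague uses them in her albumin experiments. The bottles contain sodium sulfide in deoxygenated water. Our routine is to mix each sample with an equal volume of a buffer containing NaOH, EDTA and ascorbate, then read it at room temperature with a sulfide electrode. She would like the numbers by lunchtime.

Seeing ascorbate with NaOH makes me pause. When sulfide has to be released from protein, alkali suffices, and ascorbate badly lowers the yield in NaOH at 80 °C. These bottles, however, hold only dissolved sodium sulfide, so there is no release from protein to suppress. Here the ascorbate simply protects existing sulfide from air oxidation. I will follow our routine, mixing samples and fresh standards one to one with the buffer, plotting electrode potential against the logarithm of concentration, and reading her solutions off that line.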